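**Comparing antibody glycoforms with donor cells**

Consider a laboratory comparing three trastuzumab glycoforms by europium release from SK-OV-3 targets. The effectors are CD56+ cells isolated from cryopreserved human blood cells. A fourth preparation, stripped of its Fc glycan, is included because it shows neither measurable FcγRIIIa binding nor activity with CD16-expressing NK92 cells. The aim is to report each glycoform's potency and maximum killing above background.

Primary NK cells can respond to antibody concentrations around a hundredfold below those needed by NK92 cells. A preparation that appears inert with the line may consequently kill with donor cells. For deglycosylated trastuzumab, anticipate a rightward shift of roughly 200-fold and about 40% of parental lysis at 1 µg/ml. Treating this as background would understate every glycoform's maximum.

1. Dilute every preparation, including the stripped one, tenfold from 1,000 to 0.0001 ng/ml for each donor.
2. Incubate five overnight-rested effectors per target for three hours.
3. Express lysis as 100 × (sample − spontaneous release)/(maximum − spontaneous release).
4. Subtract only the lysis produced by effectors without antibody.
5. Fit four-parameter logistic curves and compare log EC50 values and maxima within donors. Describe unfinished curves by top-dose lysis and the concentration shift at equal lysis.

The stripped preparation counts as negative only where it coincides with the antibody-free baseline. Evidence for the size of its activity is limited, so repeat the titration whenever the antibody or target changes.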